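Yeast display is meant to present a folded receptor fragment on a cell's surface. An oily segment retained at the fragment's edge can largely defeat it, probably by causing aggregation, and a shorter construct does better.

Two-hybrid assays report whether proteins bind. A beta-spectrin fragment gives a feeble signal until one additional helix is cut off, which probably frees its binding site. In both, the obstacle is something that was kept.

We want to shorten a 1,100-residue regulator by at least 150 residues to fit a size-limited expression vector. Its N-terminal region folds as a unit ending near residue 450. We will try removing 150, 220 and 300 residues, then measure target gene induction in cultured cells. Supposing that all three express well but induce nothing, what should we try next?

These cuts stop partway through a structure, and a residual piece can impair an otherwise sufficient protein.

| Case | Retained piece | Apparent verdict |
|---|---|---|
| Display | Oily segment | The receptor cannot fold |
| Spectrin | One helix | The partners barely bind |
| Regulator | Residues 301–450 | The protein cannot be shortened |

Giving up could therefore cost us a compact, working construct. The parallels need only small trims, whereas our suspect piece is 150 residues long.

Try cutting further. Inactive nested truncations do not show that a region is needed, since removing all of it sometimes restores function. Make deletions ending near 450, 465 and 480, and measure induction relative to wild type and empty vector. Recovery is not guaranteed and may be only partial, so confirm it in independent isolates and check that it suffices for the intended use.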